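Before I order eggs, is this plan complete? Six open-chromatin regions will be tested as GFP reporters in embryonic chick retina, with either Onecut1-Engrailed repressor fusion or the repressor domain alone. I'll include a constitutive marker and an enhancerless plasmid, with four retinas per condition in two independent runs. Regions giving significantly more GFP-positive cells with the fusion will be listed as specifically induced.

It needs one addition, because nothing here shows how an active but irrelevant readout behaves. Treatments that disturb development can raise many signals together, and a control with almost no signal may conceal that. Your six regions could thus ride a general increase while the enhancerless plasmid stays dark, giving you too long a list.

This fusion can raise unrelated retinal enhancers around 2- to 4-fold over the repressor alone, perhaps through nonspecific activation or extra differentiation. That estimate is thin, so measure your own.

Add a bipolar-cell enhancer in the same backbone, confirm that its signal is countable, and give it both effectors in both runs. Calculate every reporter's fold change from the mean percentage of marker-positive cells expressing GFP. List a region only if it rises significantly and its fold change clearly exceeds the bipolar enhancer's each time.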